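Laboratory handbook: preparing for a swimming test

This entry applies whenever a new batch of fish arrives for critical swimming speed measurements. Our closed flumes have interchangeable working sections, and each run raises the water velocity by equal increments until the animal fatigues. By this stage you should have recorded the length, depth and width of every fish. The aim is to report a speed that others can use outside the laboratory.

A section that barely meets the usual 10% blockage limit can understate speed by roughly a fifth, even with ample tail clearance.

1. Calculate A = π × depth × width / 4 for the largest fish, because it is the most confined.
2. Select a square side of at least √(A/0.02), because correcting afterwards recovers little of the loss.
3. If that is impractical, exceed √(A/0.05), as a precaution against the bias.
4. Check compact sections against one near 2% using matched fish, because 5% is unverified and the evidence covers juveniles of one species.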